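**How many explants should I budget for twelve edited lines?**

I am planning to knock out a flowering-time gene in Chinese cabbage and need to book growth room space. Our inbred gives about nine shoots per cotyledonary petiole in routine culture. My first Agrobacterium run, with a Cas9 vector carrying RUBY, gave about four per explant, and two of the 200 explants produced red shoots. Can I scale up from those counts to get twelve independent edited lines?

Improve shoot recovery before you scale up, or you will budget around a loss you may partly recover. Infection commonly removes about half of the regeneration.

The key change is to germinate the donor seedlings on 50 µM tenoxicam, which can give roughly a third more shoots after infection. The drug dampens plant immunity, so people tend to add it with the bacteria, but expect no benefit during co-cultivation or shoot induction. Your routine medium may also supply too little NAA for infected tissue.

Base your booking on this pilot:

1. Sow sterilised seed on tenoxicam or a solvent control, aiming for three replicates of 50 explants each. Keep the drug out of subsequent media.
2. Cut the cotyledons and dip the petioles for about two seconds in Agrobacterium at OD600 0.2. Keep some extra explants uninfected to measure the loss.
3. Co-cultivate in darkness for three days at 23 °C.
4. Move them to shoot medium with fixed cytokinin, silver nitrate and an antibiotic against Agrobacterium. Try your usual NAA level and several higher ones, choosing by the infected plates.
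5. Grow about ten explants per plate at 25 °C under 14 hours of light. RUBY lets you omit kanamycin and hygromycin, which cost further shoots.
6. Count at 25–30 days, record each red shoot's parent explant, then root and genotype it.

Now calculate explants needed = 12 ÷ (independent edited lines per infected explant). Count at most one line per explant unless you show that its shoots are different events, and add a generous margin if positives are few.

Do not simply credit your budget with an extra third. That gain rests on limited evidence at one dose and describes total shoots, so only your own genotyping can supply the edited-line rate.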